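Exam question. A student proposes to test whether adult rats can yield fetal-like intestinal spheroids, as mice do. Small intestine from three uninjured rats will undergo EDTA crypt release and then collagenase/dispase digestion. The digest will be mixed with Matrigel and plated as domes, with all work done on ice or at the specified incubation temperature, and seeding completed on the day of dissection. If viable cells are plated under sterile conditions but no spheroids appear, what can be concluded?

Model answer. Deterioration in storage is an unlikely explanation, because the cells are plated fresh and alive.

The negative result, however, rests on one format, in which cells are enclosed before they can attach. A capacity for growth can stay hidden when its trigger is missing, and spreading may be such a trigger for quiescent cells, perhaps by simulating injury.

In mice, directly embedded wall digests succeed for only about one animal in three. Even at that rate, three blanks would occur nearly a third of the time. Whether rat cells behave similarly is unknown, but declaring a species difference would be premature.

The student should try the seeding that works reliably in mice: attachment first, covering second. Half of each digest goes into domes. The other half is spread in liquid EGF/Noggin/R-spondin medium on set Matrigel, left for an hour at 37°C, drained gently and covered with more gel. Both halves receive identical feeding, with mouse sandwiches alongside as a positive control. If seeding is the obstacle, the rat sandwiches should yield more often than their matched domes. If both remain empty while the mouse cells grow, the conclusion is only that these conditions do not establish rat spheroids.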